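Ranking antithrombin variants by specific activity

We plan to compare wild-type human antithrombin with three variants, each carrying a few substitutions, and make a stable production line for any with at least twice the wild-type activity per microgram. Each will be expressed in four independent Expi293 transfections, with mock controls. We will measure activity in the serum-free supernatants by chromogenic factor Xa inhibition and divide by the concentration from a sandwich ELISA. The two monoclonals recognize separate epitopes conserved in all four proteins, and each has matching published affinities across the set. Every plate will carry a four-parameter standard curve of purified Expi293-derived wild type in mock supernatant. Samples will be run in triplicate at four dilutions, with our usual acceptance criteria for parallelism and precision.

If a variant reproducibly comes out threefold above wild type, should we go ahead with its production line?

Antithrombin is consumed as it inhibits factor Xa, one molecule per enzyme at best, so the meaning of a threefold gain depends on how your assay runs. Most chromogenic kits contain excess heparin. That speeds the reaction so much that the readout largely becomes a count of functional inhibitor molecules. Good wild type is already fairly close to the one-to-one limit, leaving little room to triple its capacity per microgram. Under those conditions, I would suspect that much of your wild type is latent or cleaved, or that the ELISA undercounts the variant.

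Without heparin, or in an assay deliberately limited by rate, a threefold gain is quite plausible. Substitutions can partly mimic heparin activation, for example. That advantage might disappear once heparin is present, so its value depends on your intended use.

Several ordinary explanations are already covered. Serum-free medium removes bovine antithrombin, the mocks reveal background inhibition, and standards in mock supernatant account for most matrix effects. Four transfections make a lucky preparation unlikely. Conserved epitopes and matching affinities also argue well against simple loss of antibody binding.

However, those affinities describe each antibody binding alone. A capture antibody also holds the protein in a particular orientation and can favour one conformation, which matters in a molecule as flexible as a serpin. A few substitutions could change how well the second antibody binds the captured protein, especially if they alter folding or glycosylation. A variant that gives a third of the normal signal per microgram would appear three times as active. It could also dilute in parallel and repeat beautifully, because a constant response factor looks exactly like a lower concentration. Your wild-type standard cannot expose that.

I can't tell from this whether a hit would be false, but I am fairly sure that repeating the same measurement won't settle it, and a stable line is an expensive way to find out.

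I would hold the line until you have purified the hit and wild type side by side from transient supernatant. Quantify both by absorbance at 280 nm, using their own extinction coefficients, and repeat the Xa assay under the heparin conditions relevant to your application. If the advantage is still at least twofold, make the line.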